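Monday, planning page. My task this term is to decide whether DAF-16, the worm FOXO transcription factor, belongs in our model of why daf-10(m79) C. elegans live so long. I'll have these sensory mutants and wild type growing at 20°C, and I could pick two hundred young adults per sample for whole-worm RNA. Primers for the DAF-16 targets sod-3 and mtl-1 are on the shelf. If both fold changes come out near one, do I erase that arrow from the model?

Whole young adults of daf-10(m79) at 20°C have no extra sod-3 or mtl-1 mRNA, and still need DAF-16 for most of their longevity. So fold changes near one can't erase anything.

I need to take DAF-16 away and see how much benefit survives. I'll cross in daf-16(mu86), a null, confirm the genotypes, and follow four populations together: wild type, daf-10, daf-16 and the double. I'll express daf-10's gain as a percentage of wild-type lifespan, and the double's gain as a percentage of daf-16 lifespan. Comparing the double only with daf-10 would confuse loss of the benefit with the null's own short life.

My benchmate asks, "How much can you hang on that cross, and what if it doesn't give a clean answer?"

I can rely on it for whether DAF-16 is needed. It won't tell me whether DAF-16 is more active, or where or when it acts. A small remaining gain simply means partial dependence. If the estimates are too noisy to compare, I'll repeat with larger independent cohorts. I'll set up the mating this week and label the arrow "requires" if the gain shrinks.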